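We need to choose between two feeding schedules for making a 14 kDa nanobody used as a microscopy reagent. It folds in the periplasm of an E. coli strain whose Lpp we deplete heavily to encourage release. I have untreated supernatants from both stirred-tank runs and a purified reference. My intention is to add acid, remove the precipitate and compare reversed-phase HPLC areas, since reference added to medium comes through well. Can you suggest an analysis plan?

Rank the feeds by gel first. Heavy Lpp depletion causes outer membrane vesicle shedding, and nanobody enclosed in vesicles could be discarded with the acid precipitate. HPLC might then rank only the small free fraction. Your reference was never enclosed, so its recovery cannot exclude this. The concern comes from a single fusion peptide, with enclosure inferred, so test it on your protein.

1. Heat each supernatant in SDS sample buffer, without prior filtration, acid or ultracentrifugation.
2. Separate several dilutions by Tricine SDS-PAGE. Include a reference dilution series on each gel and preinduction material to reveal overlapping host bands.
3. Stain with Coomassie and read the intact nanobody band within the linear range. Divide its micrograms by the microliters of original supernatant loaded to obtain g/L.
4. Assay early, middle and late samples from both feeds by HPLC too. Accept HPLC only if it matches within replicate error throughout, and otherwise use the gel values.

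Before committing to a feed, check purification yield, because the gel also counts enclosed nanobody that you may not recover.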